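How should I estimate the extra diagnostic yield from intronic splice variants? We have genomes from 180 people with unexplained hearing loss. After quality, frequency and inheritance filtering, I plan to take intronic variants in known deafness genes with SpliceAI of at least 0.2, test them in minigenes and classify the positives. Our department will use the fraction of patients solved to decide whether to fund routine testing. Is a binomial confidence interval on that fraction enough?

The interval is fine for unrelated patients, but it cannot account for diagnoses discarded before testing. Variants that damage branchpoints often get modest SpliceAI scores and sometimes zero. Your yield could therefore be too low, and dropping to 0.1 would not recover them all. CADD is no safety net, partly because working branchpoints can be poorly conserved.

Keep your present selection for pseudoexons and other defects, and add a second route.

1. Return to the variants you had before applying SpliceAI. Run BPHunter, or intersect them with combined experimental and predicted branchpoints lying 3–100 nucleotides upstream of acceptors.

2. Retain substitutions and deletions hitting the branchpoint or the two preceding bases in the direction of transcription. Examine every deleted base. In BPHunter, require 3 or more out of 10.

3. Give priority to loss of the whole motif and changes at the branchpoint or −2. Sole branchpoints come first, followed by the two nearest the acceptor in introns with no more than three. Prefer a consensus match, several supporting sources and little population variation. Move pyrimidine swaps at −2 down slightly, and count conservation only in a variant's favor.

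4. Make another list of variants creating an acceptor dinucleotide between the branchpoint and the normal acceptor, however weak it looks.

5. Guarantee both lists some minigenes, with numbers guided by segregation and phenotype. Do not reorder the pooled candidates by SpliceAI.

6. Verify that published examples of each class survive your pipeline, and build constructs that can reveal both exon skipping and long intron retention.

Expect many negatives, and remember that missplicing alone is not a diagnosis. The advantage over permissive cutoffs has not been quantified, so report what each route contributes. Present the total as a lower bound, since this addition handles insertions poorly and omits distal or newly created branchpoints.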